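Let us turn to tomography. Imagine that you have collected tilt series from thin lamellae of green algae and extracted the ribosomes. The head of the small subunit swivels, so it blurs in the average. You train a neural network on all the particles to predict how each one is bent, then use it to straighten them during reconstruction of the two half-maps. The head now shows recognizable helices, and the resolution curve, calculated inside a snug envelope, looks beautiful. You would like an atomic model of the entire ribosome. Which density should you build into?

Most of us would take the new map, quote the masked resolution and refine everything against it. The flaw is that agreement between halves measures signal only if their noise is independent, and these halves share a network. It may have introduced correlated noise, whether the images came from a tilt series or single exposures. If that noise lies mainly outside the particle, your envelope has cut away the evidence. Noise substitution won't rescue you, because it deals with correlation created by the mask.

So take the mask off. That is the thing to remember today.

You need a control, namely an ordinary gold-standard focused refinement of those same particles. For both pairs of unfiltered half-maps, compute the Fourier shell correlation unmasked, then with an identical tight mask. Calling the two sets of Fourier coefficients F₁ and F₂, each shell gives Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²).

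Now look all the way to Nyquist. A healthy unmasked curve drops early and stays down. Does yours level off above zero, or climb again? If the control does too, hunt for a common cause, perhaps ribosomes picked twice. If only the straightened map does, suspect overfitting and mark the onset. Next, compare the maps' local resolution and density, taking the core and head separately.

With a clean curve and improved density, you may refine against the new map to its local resolution. With a suspect curve, trust nothing from the onset onward. If the head is resolved well short of that point, filter to its local resolution or a little coarser and fit a known structure with distance restraints, leaving side chains uninterpreted. Then refine the entire ribosome against the control, keeping reference restraints.

Finally, inspect the helices in the filtered density, compute model-map correlation by shell against the control, and publish both half-map curves, saying which map supported what. How often this problem occurs is not established, so check each reconstruction, and remember that a clean curve cannot exclude every bias.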